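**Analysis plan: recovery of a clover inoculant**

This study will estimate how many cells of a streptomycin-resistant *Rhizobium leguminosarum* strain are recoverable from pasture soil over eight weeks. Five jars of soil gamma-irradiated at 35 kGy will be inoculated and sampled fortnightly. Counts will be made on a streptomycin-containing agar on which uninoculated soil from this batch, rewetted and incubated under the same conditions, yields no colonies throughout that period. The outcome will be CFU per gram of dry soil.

Colonies will be attributed directly to the inoculant. Organisms left alive in irradiated soil inflate a count when they can form colonies on the counting medium, which is chiefly a concern with nonselective agar. The agar specified here yields nothing from incubated, uninoculated soil, and the outcome makes no claim about sterility. The soil will therefore be used as supplied.

For each sample, we will use plates bearing about 30 to 300 colonies where available and calculate:

CFU per gram = (colonies × dilution factor × extract volume) ÷ (volume plated × dry soil mass).

Volumes will be in milliliters and mass in grams, with a hundredfold dilution entered as 100. Samples without colonies will be reported as below the detection limit, obtained by entering one colony at the least dilute level plated.

Each jar will count as one replicate. We will plot its log-transformed counts against time and report the mean and 95% confidence interval at each date as the recoverable inoculant population.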